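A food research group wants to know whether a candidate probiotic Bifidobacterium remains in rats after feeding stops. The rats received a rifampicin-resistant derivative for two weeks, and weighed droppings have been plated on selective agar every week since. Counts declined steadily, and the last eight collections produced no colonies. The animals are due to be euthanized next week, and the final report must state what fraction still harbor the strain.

Consider how a colony arises. A sample of mass m containing C CFU/g is suspended in volume V and diluted D-fold, and volume v is plated. The expected count is n = Cmv/(DV). Hence C = nDV/(vm), and the detection limit is L = DV/(vm).

For droppings, C is the concentration leaving the animal. Write it as fG, where G is the concentration in an occupied gut segment and f is an unknown, variable ratio. A blank plate suggests only that fG < L. If f were 0.001, a segment holding 100 times L would usually give blank fecal plates. Eight repeats cannot determine f, so they cannot establish loss.

It follows that G must be measured directly. Take final droppings, necropsy every rat, and separately weigh, homogenize, dilute and plate proximal small intestinal, ileal, cecal and colonic contents on the same agar. Calculate C and L for each, and confirm colony identity. Report the fraction positive by segment and overall, calling the remainder undetected at those sites and limits.

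Evidence for hidden carriage comes from limited mouse work, so these plates also test whether it occurs here.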